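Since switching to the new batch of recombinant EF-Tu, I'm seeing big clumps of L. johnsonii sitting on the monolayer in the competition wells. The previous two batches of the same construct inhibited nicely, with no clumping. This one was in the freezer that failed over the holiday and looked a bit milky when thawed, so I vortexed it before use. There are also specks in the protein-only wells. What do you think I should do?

I'd retire this batch, because it has almost certainly aggregated during the freezer failure. The milkiness and the specks in the protein-only wells point to precipitate, which can gather bacteria into clumps that settle on the monolayer. Vortexing won't redissolve it. Exclude those competition wells, and use an earlier batch that was stored elsewhere or make a fresh prep.

If you need something in the meantime, spin it at about 16,000 to 20,000 g for 15 minutes at 4 °C and remeasure the supernatant, as much of the protein may be in the pellet. Soluble aggregates survive that spin, so follow with size exclusion if you can. Treat any results as provisional until fresh protein confirms them.

Before using more monolayers, mix the replacement with L. johnsonii at your top dose in assay medium for the usual incubation time, alongside protein-only and bacteria-only wells. If the microscope shows no specks or extra clumping, carry on. Snap-freeze the new prep in single-use aliquots, split them between two freezers, and thaw on ice and spin before use.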